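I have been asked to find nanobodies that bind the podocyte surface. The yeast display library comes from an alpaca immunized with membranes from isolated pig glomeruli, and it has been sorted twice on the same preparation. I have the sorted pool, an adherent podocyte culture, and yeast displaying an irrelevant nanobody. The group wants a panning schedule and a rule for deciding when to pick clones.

I should subtract on decellularized podocyte matrix in every round, starting with the first, and compare cell recovery with matrix recovery. Glomerular membranes can carry basement membrane, so matrix binders may dominate this pool. Cultured podocytes deposit matrix too, letting those clones beat my irrelevant control. Collagen alone lacks most of their antigens.

A week ahead, I will grow podocytes to 90% confluence, then culture them for 4–6 days with 500 kDa dextran sulfate. Recipes range from 5% to far less, so I must check tolerance. I will decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, without enzymes, rinse thoroughly, and confirm that matrix remains.

Each round will run at 4°C in PBS with 1% BSA.

1. I block a matrix plate and a normally cultured, confluent podocyte plate for 30 minutes.
2. I add induced yeast to the matrix at 8 × 10⁶ per well of a six-well plate, covering pool diversity tenfold, and rock gently for two hours.
3. I combine the unbound yeast with two washes and move them immediately onto the podocytes.
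4. I rock for two hours and wash three times.
5. I scrape into SD-CAA, plate dilutions, and regrow the remainder.
6. I scrape and plate the matrix-bound yeast for counting only.

Recovery is yeast recovered divided by yeast applied to that substrate. I will pick clones once cell recovery divided by matrix recovery is well above one and cell recovery clearly beats the irrelevant control. Each clone gets tested on both substrates, then as soluble protein on live podocytes and kidney sections. Glomerular staining alone could reflect basement membrane binding.

Support for this approach is thin, and the benefit of subtraction itself has not been isolated. I will run the irrelevant clone on matrix too, and drop subtraction if my pool is already at that background.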